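Culturing mouse marrow with the growth factor GM-CSF is meant to supply dendritic cells, and the customary harvest comes at one week. That suits one kind of progenitor. Another peaks only after the second week, probably because it passes through several intermediate stages, and so appears unproductive.

A choice arena is meant to reveal whether toads avoid pesticide-treated ground. Watched for an hour, during which some never move, they can seem indifferent to a product that they clearly avoid over a day.

In both methods, observation ends before the response has developed, and lateness is entered as inability. We ask users of our slice rigs to consider this request with those cases in mind.

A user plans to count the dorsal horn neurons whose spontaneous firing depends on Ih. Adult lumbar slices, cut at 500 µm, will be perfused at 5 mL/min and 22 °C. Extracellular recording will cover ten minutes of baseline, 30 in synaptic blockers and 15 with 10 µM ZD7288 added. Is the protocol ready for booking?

The 15-minute application, familiar from thinner, warmer slices, is this user's one-week harvest. Neurons whose current is only partly blocked resemble toads that have yet to settle. They may keep firing and be listed as resistant, making the count too low. The biology differs, since here slow penetration of the drug probably contributes.

Please book a longer session. In this preparation, 10 µM ZD7288 can need 70–90 minutes to block Ih almost completely. Apply it for 90, with synaptic blockers still present, and compare the final five minutes with the five before addition. Allow 130 minutes per recording, including vehicle runs. Because this timing rests on few cells, voltage-clamp several neurons at your own depth, temperature and flow if you can, and adopt the exposure at which block of Ih levels off near completion.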